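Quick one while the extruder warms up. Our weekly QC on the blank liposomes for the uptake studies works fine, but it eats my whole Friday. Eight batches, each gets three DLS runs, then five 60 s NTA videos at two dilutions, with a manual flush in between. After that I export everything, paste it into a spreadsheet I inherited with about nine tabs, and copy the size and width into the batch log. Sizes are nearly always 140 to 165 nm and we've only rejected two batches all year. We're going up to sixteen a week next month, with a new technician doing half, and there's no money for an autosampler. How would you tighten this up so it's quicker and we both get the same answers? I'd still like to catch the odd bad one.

I'd make DLS the routine test and reserve NTA for flagged batches, new lipid lots and one rotating batch weekly. First confirm that DLS alone would have caught both rejects. If it missed either, or you dose by particle count, keep NTA for every batch, with three videos at one dilution.

Set limits from your good batches, perhaps 135 to 170 nm and PDI below 0.15. Anything outside gets one fresh dilution, then NTA.

Share one saved instrument method with fixed dilution, filtered buffer and temperature, and both measure the same three batches initially, aiming to agree within 5%.

Replace the spreadsheet with a single export of batch ID, Z-average and PDI. Before retiring it, trace how it calculates width. If it converts NTA to intensity weighting, that can suppress the tails and make broad batches look uniform, so base your limits on the original DLS records. For NTA cross-checks, compare PDI with (SD/mean)² from the unconverted number distribution, using iterative maximum likelihood analysis if available.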